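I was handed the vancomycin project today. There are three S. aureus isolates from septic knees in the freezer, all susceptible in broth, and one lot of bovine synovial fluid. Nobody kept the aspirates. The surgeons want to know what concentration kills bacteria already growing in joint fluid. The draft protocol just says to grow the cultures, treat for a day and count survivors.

I must first decide what size of aggregate I am treating, because that fixes when the vancomycin goes in. Simply growing the cultures could give me microscopic aggregates one day and visible clumps the next. Both occur in joints, and their killing may differ, so I will run both.

Starting from 10^5 CFU/ml at 37°C and 200 rpm, I expect 5–30 µm aggregates near 6 hours and visible clumps near 9. Other labs get mixed timings, sometimes much faster, so I will pilot each isolate in our plates with SYTO 9 confocal imaging around the 6-hour mark. If the microscopic arm shows visible clumps, I will restart it with a shorter incubation. Size alone decides readiness, since waiting for poor killing would presuppose my answer.

Each arm gets an equal volume of double-strength drug in synovial fluid. I will disperse parallel wells with sonication and proteinase K, count them, and match broth and freshly inoculated synovial controls to that load. After 24 hours, I will disperse, plate and report 99.9% killing separately for each size.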